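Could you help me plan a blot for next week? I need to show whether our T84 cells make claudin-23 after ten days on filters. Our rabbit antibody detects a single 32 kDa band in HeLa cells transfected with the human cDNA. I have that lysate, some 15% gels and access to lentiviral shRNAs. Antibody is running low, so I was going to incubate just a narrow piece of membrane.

Spend the antibody on a whole membrane. In T84 cells, anticipate claudin-23 near 130 kDa, probably because it remains in an assembly that resists SDS. Your HeLa lysate demonstrates recognition and marks the monomer, but a piece cut to match it could miss the native protein entirely.

1. Replace the 15% gel with a gradient gel, and use transfer conditions covering roughly 15 to 250 kDa.
2. Prepare T84 cells with a non-silencing shRNA and, separately, two independent claudin-23 shRNAs. Harvest all at equal confluence on day ten, since expression rises with differentiation.
3. Run these beside the HeLa lysate and image every lane from top to bottom.
4. Accept bands that fall with both shRNAs, regardless of size. Anything that persists despite effective depletion is probably nonspecific.
5. Check on parallel filters that junctional staining also falls.
6. Quantify the validated bands, reporting their masses and your lysis, reduction and heating conditions.

The 130 kDa expectation rests on one cell line and one antibody, so let your own knockdowns settle the position.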